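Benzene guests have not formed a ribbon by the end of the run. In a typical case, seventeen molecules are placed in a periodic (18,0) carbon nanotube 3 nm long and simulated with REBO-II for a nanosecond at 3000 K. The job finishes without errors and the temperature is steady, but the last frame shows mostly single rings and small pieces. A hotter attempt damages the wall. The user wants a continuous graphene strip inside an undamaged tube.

The likely cause is hydrogen occupying the sites where new carbon bonds must form. To confirm this, repeat the job once with the hydrogen removed. If fused rings appear, restore the hydrogen and adjust its bonding as follows.

Locate the C–H attraction, B·exp(−βr), in the potential file and replace β = 1.4344 Å⁻¹ with 1.54 Å⁻¹. The isolated bond drops from 4.53 eV to around 3.8 eV. Resist going much further for the sake of speed. A strip stays flat only while hydrogen terminates its edges, and a drop of 1 eV or more will probably give you cages or the beginnings of an inner tube. For the same reason, leave detached atoms free to reattach.

If someone has already altered the file, evaluate the minimum of V(r) = (1 + Q/r)A·exp(−αr) − B·exp(−βr) with its C–H values. The depth should be roughly 3.7–4.0 eV. Scaling B by 0.8 gives about 3.2 eV, which is too shallow.

Check that the wall is flexible, the loading is near 33 guest carbons per nanometer, and wall–guest carbon Lennard-Jones interactions are on (ε = 0.00284 eV, σ = 3.4 Å). Then submit eight NVT jobs, with β = 1.50, 1.51 and so on to 1.57. Give each a 0.1 fs step, 0.01 ps damping, heating of 100 K/ps and a 1 ns hold at 3000 K, followed by minimization.

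For each product, count hexagons and carbon-bound hydrogens, and average the guest atoms' distances from their best-fit plane.

- If the pieces remain small and hydrogen-rich, go to a larger β.
- If the carbon is curled and bare, go to a smaller β, however many hexagons it has.
- If the network is largely hexagonal, deviates by about 0.6–0.8 Å and holds around 0.3 hydrogens per carbon, keep that setting.

Confirm the fix with fresh packings, since its robustness to packing is unknown. Other tube widths, loadings or heating schedules need a new scan. This empirical adjustment omits catalysts and does not reveal real rates, pathways or which product is favored.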